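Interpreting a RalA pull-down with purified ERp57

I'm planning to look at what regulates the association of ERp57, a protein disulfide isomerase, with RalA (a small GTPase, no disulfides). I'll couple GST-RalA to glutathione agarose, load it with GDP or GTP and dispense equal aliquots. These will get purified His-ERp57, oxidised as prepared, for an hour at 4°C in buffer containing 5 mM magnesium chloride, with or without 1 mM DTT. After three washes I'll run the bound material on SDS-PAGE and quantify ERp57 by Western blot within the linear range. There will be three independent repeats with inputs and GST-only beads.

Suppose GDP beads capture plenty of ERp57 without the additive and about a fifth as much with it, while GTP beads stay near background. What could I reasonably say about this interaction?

The DTT reaches everything in the tube, so the first thing to settle is which component responds to it. ERp57 is the obvious candidate, because its two CGHC active sites switch between disulfide and dithiol forms, and millimolar DTT readily reduces them.

For the bait to explain the result, DTT would have to inactivate or release something like four fifths of the GST-RalA, and there is no plausible route to that here. RalA has no disulfides to break, and its nucleotide is stabilised by the 5 mM magnesium, which DTT does not appreciably bind. GST holds glutathione noncovalently, and the glutathione is attached to the agarose by a linkage that DTT does not cleave. Indeed, 1 mM DTT is a routine ingredient in buffers for both GST pull-downs and small GTPases. Your equal aliquots should retain equal amounts of working bait, so the drop can reasonably be assigned to reduction of ERp57.

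You could then say that ERp57 binds RalA directly, since both proteins are purified, with the GST-only beads accounting for sticking to the tag or resin. The interaction depends on nucleotide, strongly favouring the inactive, GDP-bound form. It is also redox-sensitive, with oxidised ERp57 binding much better than reduced ERp57. Report that last effect as about 80% less ERp57 recovered, since capture after three washes is not a measurement of the dissociation constant.

A fair summary would be: "In vitro, ERp57 binds directly and preferentially to RalA-GDP, and reducing conditions lower its recovery about fivefold, indicating that the association is regulated by both the nucleotide state of RalA and the redox state of ERp57."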